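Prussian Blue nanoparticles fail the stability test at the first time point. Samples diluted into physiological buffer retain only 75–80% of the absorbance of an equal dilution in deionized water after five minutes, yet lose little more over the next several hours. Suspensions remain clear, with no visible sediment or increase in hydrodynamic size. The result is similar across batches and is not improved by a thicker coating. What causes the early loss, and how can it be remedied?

My best bet is a reversible pH effect on the spectrum, which your water reference counts as particle loss. Moving Prussian Blue from mildly acidic water to pH 7.4 shifts its band to shorter wavelengths and can lower it by roughly a fifth within seconds, whereas decomposition usually takes hours. Small ions pass through polymer coatings, which would explain why thickness doesn't help.

There are three causes worth considering, in this order:

1. The band shifts and weakens with pH, probably because water bound to surface iron(III) loses a proton. Use standards in the same buffer and measure stability at one wavelength against each sample's own reading in buffer, taken within a minute of mixing. Keep the pH steady, and avoid a fixed correction because the step can vary with formulation.
2. A vulnerable fraction dissolves immediately. Hydroxide and phosphate attack poorly crystallized material and very small particles, which DLS barely sees. Prewash in buffer and recover the survivors, or use a phosphate-free medium at lower pH if the application permits.
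3. Some material is reduced to Prussian White. This is mainly plausible if the buffer contains ascorbate, thiols or another reductant, which you should omit or replace.

To separate them, scan matched dilutions from 400 to 900 nm in water, buffer and unbuffered saline of equal ionic strength. A shifted peak in buffer alone favors pH, while the same drop in saline favors a salt effect. Return a freshly mixed buffer aliquot to the water sample's pH with dilute acid and rescan, correcting for volume and watching for aggregation, which can inflate absorbance. If it falls short, pass the buffer sample through a rinsed 10 kDa filter, measure filtrate iron by ICP, and return the retained particles to their original volume in water. Process the water sample identically to correct for handling losses.

Recovered absorbance with little filtered iron supports an optical effect. Extra iron in the filtrate indicates dissolution, although it understates the amount because iron phosphate and hydroxide stay behind. Color restored by a little dilute peroxide in a separate aliquot points to reduction.

If the effect is optical, revise the test to use the immediate buffer reading as 100%, with those results as justification, and keep water only as a separate stability control. If the loss is real and survives prewashing, try slower particle growth to improve crystallinity. Keep reporting the initial drop separately, so that a new baseline doesn't conceal it.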